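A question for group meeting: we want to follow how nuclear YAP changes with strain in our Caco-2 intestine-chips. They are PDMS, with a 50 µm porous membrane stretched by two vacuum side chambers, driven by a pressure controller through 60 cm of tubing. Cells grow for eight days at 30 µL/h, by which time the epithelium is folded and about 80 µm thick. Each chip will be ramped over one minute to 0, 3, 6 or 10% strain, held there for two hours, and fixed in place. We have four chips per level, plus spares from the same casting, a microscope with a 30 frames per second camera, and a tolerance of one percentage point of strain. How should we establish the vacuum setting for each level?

The obvious course is to measure strain against vacuum in spare chips without cells, so we should ask whether that curve would transfer to the experiment. The most conspicuous difference is the epithelium, which is thicker than the membrane. Resistance to stretch, however, depends on modulus times thickness. Taking typical values of 1 MPa for PDMS and a generous 10 kPa for the cells, we get 50 N/m for the membrane and 0.8 N/m for the tissue. Pores soften the membrane somewhat, but the cells still add only a few percent to its stiffness, and the vacuum must also bend the walls. At 10% strain, that costs us a few tenths of a point at most. Calibrating through folded tissue would mainly make the pores harder to see.

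Could the tubing or camera mislead us? They might with rapid cycling, but pressure should equilibrate along 60 cm of tubing far faster than our one minute ramp, and we only need images of a stationary membrane. The long hold raises the possibility of creep or air permeation, but cured PDMS is nearly elastic at these strains, and the controller compensates for slow gas entry. Eight days in medium should change little, since PDMS barely swells in water, and 30 µL/h through open channels produces little pressure.

That leaves differences between chips. Spares from the same casting share their mix and cure, so they should be representative, and measuring several will show us the scatter as part of the calibration. We also need not assume that strain is proportional to vacuum, because we can measure the whole curve.

So we will use the ordinary calibration on three or four cell-free spares, filled with medium at 37°C and connected to the same controller and tubing. We step up the vacuum, image each plateau, and calculate strain from the change in distance between widely separated pores along the stretch direction, in the region where we will score YAP. We then read the settings for 3, 6 and 10% from the mean curve and leave the 0% chips vented. I am confident this will meet our one point tolerance.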